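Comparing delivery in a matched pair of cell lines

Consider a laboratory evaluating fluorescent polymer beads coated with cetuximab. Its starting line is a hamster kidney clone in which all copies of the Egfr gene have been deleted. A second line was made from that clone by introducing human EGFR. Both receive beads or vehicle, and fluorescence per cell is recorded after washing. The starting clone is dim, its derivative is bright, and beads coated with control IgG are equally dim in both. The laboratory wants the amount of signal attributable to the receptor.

Use the starting clone as the background and subtract its signal. First remove each line's vehicle reading, which accounts for autofluorescence. If E is the corrected value for the human EGFR line and P is that for the starting clone, the receptor-dependent signal is E − P, and its share of the total is (E − P)/E. Calculate both within each independent experiment before averaging.

This subtraction can mislead when the host makes an ortholog, its own counterpart of the receptor, that the antibody recognizes. Ordinary hamster cells may do so with cetuximab, even though the antibody misses mouse EGFR, although genetic confirmation is lacking. Their signal could then include a little receptor-mediated uptake. Separating it from true background requires competition with free antibody in each line.

Here the host gene has been deleted, which leaves no hamster EGFR for the beads to bind. The control IgG beads satisfy the other requirement, that the two lines take up particles nonspecifically to a similar degree. The existing measurements therefore answer the question, and P can be reported as EGFR-independent signal.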